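## Unsigned scores hide excitatory synapses

In simulated spiking networks, many neuron pairs with high lagged mutual information or transfer entropy are anticorrelated, and most of those are unconnected. Both measures ignore sign, so these pairs crowd the top scores and raise the detection threshold. Keep only positively correlated pairs, which can yield seven to nine times as many connections at 80% precision.

## Sign the scores, then remove background

Binarize the spike trains and count each combination of neuron i's state in one bin and j's in the next. Multiply each score by the sign of n11·n00 − n10·n01, where n denotes those counts, and keep positive pairs.

Raise these scores to the power that minimizes skewness. Define background as i's mean outgoing score times j's mean incoming score, excluding the pair itself, and regress it out. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of i's outgoing and j's incoming residuals. This rescaling adds little for information measures but is decisive for lagged coincidence counts.

Expect signing to help most, with background removal adding nearly as many connections. This isn't a like-for-like comparison, because signing comes first and the order could decide the ranking.

For further gains, use a weighted sum of corrected measures, fitted on simulations at your bin width and tested on separate ones.

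## Choose the lag before discarding pairs

With a one-bin lag, 5–10 ms bins work best in one sparsely firing model, but don't assume that elsewhere. Changing width also changes the lag and which synapses count as active. In simulations with varied delays, scanning lags with 1 ms bins can roughly double what unsigned transfer entropy recovers with one wide bin. In small, fast-firing simulated networks, correlation-based inference can score real excitatory synapses as negative once delays reach about two bins. Using each pair's cross-correlation peak lag fixes this there.

If your timing is precise and delays vary, inspect cross-correlograms at roughly 1 ms for positive peaks at plausible delays before discarding pairs. The first fix to try is scanning lags and signing at each pair's peak, checking the whole pipeline in simulations resembling your data.

## How far it holds

The signing gains hold in randomly wired integrate-and-fire networks with sparse, irregular firing, and their sizes apply to 20 ms bins. Check before relying on them in real recordings or other network types. Unsigned scores lose little where few top pairs are negative. The method misses inhibitory and unused synapses, and negative scores do not establish inhibition.

By default, choose the lag, sign the scores, drop negative pairs, remove background and rescale to rank candidate excitatory synapses.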